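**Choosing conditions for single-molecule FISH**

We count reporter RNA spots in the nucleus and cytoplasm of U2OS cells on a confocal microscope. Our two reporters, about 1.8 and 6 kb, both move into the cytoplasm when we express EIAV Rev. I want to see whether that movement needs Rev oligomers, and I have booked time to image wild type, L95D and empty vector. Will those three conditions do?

**Best answer:** They won't, because L95D itself localizes poorly to the nucleus. You would probably lose cytoplasmic spots for both reporters, including one that needs little oligomerization.

Image L95D carrying a C-terminal SV40 nuclear localization signal instead. The fusion partly corrects localization while leaving self-association severely impaired, so expect some loss even on a tolerant RNA. E109K is another option. It reaches the nucleus unaided, but its milder defect can let dependence go unnoticed.

Stain for Rev to verify where it is, and check self-association by proximity ligation between two differently tagged copies. Use several doses, keep your wild-type and empty-vector wells, and include short and long Rev-dependent controls. Report nuclear, cytoplasmic and total spots per cell, since decay of stranded RNA may flatter the exported fraction. Dependence is supported when a reporter loses clearly more than the short control does.

Score your reporters separately. The need for oligomers tends to rise with length, including retained introns, so the 6 kb result cannot stand in for the 1.8 kb one.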